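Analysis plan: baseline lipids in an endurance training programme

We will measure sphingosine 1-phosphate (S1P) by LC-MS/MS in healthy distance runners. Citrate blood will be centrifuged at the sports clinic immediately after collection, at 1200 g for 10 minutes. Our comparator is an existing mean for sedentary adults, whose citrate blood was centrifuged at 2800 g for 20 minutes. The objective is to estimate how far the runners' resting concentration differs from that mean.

The comparator blood received a long, hard spin, which could make runners appear low without any effect of training. Although removing platelets lowers S1P substantially, the decline need not continue with force. At 2000 g or more for 20 minutes, readings can rise slightly, possibly because packed erythrocytes release S1P. Evidence is limited and laboratories disagree, so we will establish the difference locally.

1. We will count residual platelets under both protocols before predicting a direction. Moderate spins clear most platelets in some laboratories and leave many in others, for unknown reasons. If many remain, we will re-spin the separated plasma at 15,000 g for 10 minutes before freezing, recount, and make this part of the clinic protocol.

2. Only when both preparations are confirmed platelet-poor will we expect clinic values to be somewhat lower. A multiplier of 0.9 may then serve for planning, labelled as a guess.

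3. We will divide each volunteer's fresh blood between the protocols and calculate d = ln(clinic/comparator). The conversion factor will be exp(mean(d)), with 95% limits of exp(mean(d) ± t × SD(d)/√n), where n is the number of volunteers and t has n − 1 degrees of freedom. Runners will be compared with the sedentary mean multiplied by this measured factor, with its uncertainty carried forward.

4. We will confirm that both datasets treat the nominal 10% citrate dilution identically. Serum values will be excluded because clotting roughly doubles S1P.

5. After methanol precipitation, quantification will rely on a co-eluting deuterated S1P internal standard and calibrators made in fatty-acid-free albumin.

6. Where volume permits, we will calculate the Spearman correlation with apolipoprotein M, expecting roughly 0.6. High S1P with weak correlation will prompt a search for platelets or clotting. A normal correlation cannot replace step 3, because hard spinning barely changes it.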